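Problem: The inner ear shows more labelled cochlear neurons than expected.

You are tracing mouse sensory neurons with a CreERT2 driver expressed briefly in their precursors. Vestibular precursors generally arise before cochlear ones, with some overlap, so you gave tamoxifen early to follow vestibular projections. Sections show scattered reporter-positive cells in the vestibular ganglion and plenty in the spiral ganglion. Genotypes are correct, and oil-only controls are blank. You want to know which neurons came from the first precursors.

Likely cause: The later precursors may contain more CreERT2. A tamoxifen gavage can remain effective for a day or longer, so cells that turn on the driver well after dosing still encounter drug. If they express it strongly, they can recombine more completely than earlier cells that expressed it weakly. Heavy labelling after an early dose therefore does not identify the early population.

What to avoid: Moving the dose ahead of driver onset combines fading drug with little Cre, and is likely to thin the label without reliably excluding later cells. Lowering the dose is also unproven as a way to gain selectivity.

Remedy:

1. Check driver strength. Stain early and late ears side by side for the oestrogen receptor domain, at the same interval after dosing. Image them identically and quantify nuclear signal in precursors.

2. Find the active period. Look for nuclear Cre and use PCR to detect the recombined allele in the hours after gavage. Dose other litters before the driver starts. Any induced label gives a minimum duration of activity.

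3. Tighten staging. Limit mating to two hours and examine the morphology of parallel litters, since embryos of equal age still differ.

4. Run the decisive test, which is to give the same dose later and later in separate litters. When both ganglia are distinct, divide labelled neurons by all neurons in each, comparing them within the same ear. The population whose label disappears first passed through driver expression first, however poorly it labelled at its best.

5. If you need vestibular projections marked on their own, look for a driver that the cochlear lineage lacks. Confirm exclusion in the formed spiral ganglion, and allow for incomplete coverage and label in other tissues.

Limits: Few red vestibular neurons need not mean that few descend from these precursors. The evidence tying Cre level to efficiency is correlative and comes from another tissue. If your staining shows constant or falling expression, this bias may not be the explanation, although lingering drug can still label both groups.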